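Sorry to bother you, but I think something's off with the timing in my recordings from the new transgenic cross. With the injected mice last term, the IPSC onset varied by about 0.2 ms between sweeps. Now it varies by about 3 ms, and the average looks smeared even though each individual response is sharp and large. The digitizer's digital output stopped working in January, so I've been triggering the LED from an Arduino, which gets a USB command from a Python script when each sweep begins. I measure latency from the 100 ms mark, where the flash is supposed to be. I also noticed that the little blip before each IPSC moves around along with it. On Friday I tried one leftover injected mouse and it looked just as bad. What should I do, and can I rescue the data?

The jitter almost certainly comes from the Python and USB trigger, so your cross is probably fine. The blip is very likely the light artefact, marking when the flash really happened, and the injected mouse failing too points to the rig.

You can probably rescue the data. Align each sweep to the blip's onset, then remeasure latency and average again. Jitter should fall to near 0.2 ms. Where the blip is invisible, amplitudes and kinetics remain usable, but latency doesn't.

From now on, drive the LED's trigger input with a 5 V pulse from a spare analogue output on the digitizer. If none is free, keep the Arduino and record its pulse on a spare input as time zero. Check either arrangement once with a photodiode.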